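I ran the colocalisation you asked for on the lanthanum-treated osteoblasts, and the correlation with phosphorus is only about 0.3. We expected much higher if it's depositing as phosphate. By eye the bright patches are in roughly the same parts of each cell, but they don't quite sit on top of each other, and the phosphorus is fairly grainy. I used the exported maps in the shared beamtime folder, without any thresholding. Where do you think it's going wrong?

My best bet is a small offset between the maps, with noisy phosphorus lowering the correlation further. Check whether the exports came from the same scan and pixel grid, then cross-correlate them. A consistent shift across cells means misalignment, so register them using a shared channel or cell outlines. Maps from one scan should already align, so re-export those from the raw data. If phosphorus came from a separate low-energy scan and no shift fits, compare outlines, as such scans can shrink even dried cells on some setups. If they differ, fit both elements from the lanthanum scan.

Then bin both 2 by 2 and recalculate within each cell. Exclude nuclei, whose phosphorus can swamp that of small deposits. A clear improvement with binning suggests noise contributed.

If it stays low, compare summed spectra from the lanthanum patches and adjacent cytoplasm. Roughly one extra phosphorus atom per lanthanum, after calibration, would support phosphate, though confirming it would take EXAFS or electron diffraction.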